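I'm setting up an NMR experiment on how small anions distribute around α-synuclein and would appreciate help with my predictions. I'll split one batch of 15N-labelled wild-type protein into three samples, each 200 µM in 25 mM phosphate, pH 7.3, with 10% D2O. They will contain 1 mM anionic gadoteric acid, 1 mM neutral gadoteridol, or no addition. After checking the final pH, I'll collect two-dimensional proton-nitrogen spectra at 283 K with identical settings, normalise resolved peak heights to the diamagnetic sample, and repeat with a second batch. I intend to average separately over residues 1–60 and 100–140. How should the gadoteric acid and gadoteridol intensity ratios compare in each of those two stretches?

Each probe broadens amide signals according to how often it approaches them, so a lower intensity ratio means a higher local probe concentration. The two chelates are similar in size and magnetic properties, leaving charge as the main difference. Residues 1–60 carry a net charge of about +4, and residues 100–140 about −13. The buffer's ionic strength is roughly 60 mM, giving a screening length near 1.2 nm, so electrostatic effects should persist at the short distances that dominate relaxation.

A misleading result that survived both the pH check and the second batch would most plausibly come from a probe binding the chain or changing its conformation. To reverse the pattern, that interaction would have to outweigh charge effects across dozens of residues. These compact, hydrophilic chelates are unlikely to bind a disordered protein that well at 1 mM, and they barely change the ionic strength. A weak contact would more likely produce a local dip. Comparing peak positions in the planned spectra would help reveal any broader perturbation.

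Free gadolinium could also escape those controls, because it would bind the acidic tail and erase its signals. However, both macrocyclic complexes are extremely inert at pH 7.3, and phosphate would scavenge traces of free metal, so this is unlikely with clean stocks.

The electrostatic prediction should therefore hold. Over residues 1–60, gadoteric acid should be modestly enriched and give a somewhat lower mean intensity ratio than gadoteridol. Over residues 100–140, it should be repelled and give a clearly higher ratio, closer to one. The C-terminal difference should be the larger, because the charge density there is much greater. Both probes should give ratios below one, and the comparison is best made between probes within each stretch, since intrinsic linewidths vary along the chain.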